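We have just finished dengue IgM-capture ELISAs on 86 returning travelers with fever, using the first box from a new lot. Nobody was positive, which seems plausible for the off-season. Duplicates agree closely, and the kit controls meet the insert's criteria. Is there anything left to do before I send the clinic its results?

Yes. Rerun the samples alongside a negative serum and an independently confirmed, weak but dependable dengue IgM-positive serum. Release negatives only if that positive serum reads positive in the same run. If it fails, use a verified lot or a reference laboratory.

Some kits make their positive and cutoff controls from biotinylated IgM, which binds the plate and streptavidin-enzyme directly. Those wells develop color even when failed antigen or detection antibody leaves every infected traveler negative. Neither close duplicates nor a quiet season can tell you whether that happened.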